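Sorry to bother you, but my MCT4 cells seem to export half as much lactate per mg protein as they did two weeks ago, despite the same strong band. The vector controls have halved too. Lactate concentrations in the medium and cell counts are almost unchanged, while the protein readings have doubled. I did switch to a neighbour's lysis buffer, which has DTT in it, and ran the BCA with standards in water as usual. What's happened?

The DTT is almost certainly inflating your protein readings. BCA measures the reduction of copper, which DTT does very well on its own, and standards in water don't correct for that. Doubling the apparent protein halves lactate per mg in both lines, so your cells are probably exporting just as before.

To confirm it, run the neighbour's buffer alone alongside water and your old buffer, using your usual sample volume. The DTT buffer should turn purple without any protein.

You can rescue the existing lysates with a Bradford assay, which tolerates DTT. Use a detergent-compatible version if the buffer contains SDS or much Triton or NP-40. A reducing-agent-compatible BCA kit also works, typically up to about 5 mM DTT. Failing those, precipitate an aliquot with four volumes of cold acetone for an hour at -20°C, spin, wash, and redissolve in 1 to 2% SDS for BCA. Whichever you use, make the standards in the same buffer as the samples. I wouldn't just subtract a blank from the old readings, since the background is large and changes as DTT oxidises.

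If the lysates are gone, normalise both experiments to your cell counts. Next time, return to your old buffer and add DTT only to the gel samples. Any blots loaded from the inflated readings had about half the protein you intended.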